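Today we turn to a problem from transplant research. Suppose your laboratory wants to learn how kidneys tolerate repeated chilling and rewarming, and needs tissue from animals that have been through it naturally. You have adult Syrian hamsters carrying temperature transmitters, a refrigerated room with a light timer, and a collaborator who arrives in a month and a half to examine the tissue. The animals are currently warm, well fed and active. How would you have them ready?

You would probably provide an artificial winter and plenty to eat, since hamsters feed between bouts. You would then wait about three months. For this species hibernation is optional, and scarcity is a powerful signal to begin. Use that signal and you can save roughly two months.

Start by asking whether underfeeding would distort your kidney measurements. If it would, accept the wait. Otherwise, obtain permission specifically for restricting food in the cold, because animals that fail to arouse can die.

From day 0 through day 20, keep one animal per cage at 5 °C with eight hours of light and normal meals. Water is always available. Why spend three weeks on this? Rewarming is powered by brown fat, which probably needs that long to develop. If you rush, expect something like half your animals to stop cycling. Allow longer for any with impaired heat production or day-length sensing.

Meanwhile, steer body weight toward 115–135 g with individually adjusted portions of about 8–10 g. Hamsters heavier than 140 g often do badly as hibernators.

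Now comes the decisive step. Empty the food stores without destroying the nest. Feed 10 g on day 21, 5 g on day 22, and 3 g each day from then on. Nearly all animals, male or female, should be entering torpor around day 31, so your visitor will see only the earliest cycles.

Record core temperature at intervals of 90 minutes or less. Score entry separately from continued cycling, and credit a cycle only when the animal rewarms unaided. Observe each torpid hamster's breathing for five minutes a day, and call the veterinarian at once if you detect none. Decide beforehand how much weight loss, or how long a bout, requires rewarming and refeeding.

Finally, this schedule rests on one laboratory's experience and is not established for other species. It is also unclear whether the ration means chow or sunflower seeds, and 3 g supplies about 11 kcal as chow or 17 kcal as kernels. Try one food first, and judge it by weight, onset and arousals.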